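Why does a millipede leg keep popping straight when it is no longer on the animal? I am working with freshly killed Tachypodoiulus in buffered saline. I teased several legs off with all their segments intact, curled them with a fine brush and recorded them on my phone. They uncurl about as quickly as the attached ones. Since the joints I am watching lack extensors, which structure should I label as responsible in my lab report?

Snip off the coxa, the segment nearest the body, and film the same curl again before labeling anything. Its opening can be tight enough to keep blood (hemolymph) in a loose leg. Your brush stroke may therefore be supplying hydraulic pressure, which looks just like springiness when you let go.

Then cut out one joint with half a segment on each side and nothing blocking either end. If the shortened leg creeps back over seconds and the single joint stays put, say that straightening probably comes mainly from hemolymph pressure produced inside the leg as it bends. If the single joint snaps open, as can happen in stone centipedes, elasticity is supported. You can then cut the membrane on its underside, leaving the upper hinge whole, to see whether it provides the recoil.

If you have no specimens left, describe passive extension that needs no trunk pressure and offer local pressure as the likely explanation. This idea has had little testing, and settling it takes torque readings across joint angles under regulated pressure.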